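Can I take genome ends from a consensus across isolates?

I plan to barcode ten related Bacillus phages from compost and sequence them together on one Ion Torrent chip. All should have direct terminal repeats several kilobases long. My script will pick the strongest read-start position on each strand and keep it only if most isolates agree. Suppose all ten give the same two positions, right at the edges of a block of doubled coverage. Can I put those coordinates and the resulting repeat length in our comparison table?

In Ion Torrent libraries of Bacillus phages with long direct terminal repeats, the strongest read-edge peak can sit about 75 bp inside the true end, even when it matches the coverage step and recurs across isolates. The repeat is real, but its calculated length comes out too short. Your consensus filter would pass such a peak, because related isolates can share the offset. Coverage is no independent check either, since it comes from the same reads.

Let the script find candidates, then place the ends by run-off Sanger sequencing:

1. Confirm that reads bridge the ends of each contig, and locate the roughly doubled coverage where the two repeat copies have collapsed.
2. Match the boundaries of that block to the strongest 5′ and 3′ read-edge positions.
3. Design an outward-facing primer inside the repeat for each end, 150–250 bp from the candidate. Isolates with identical binding sites can share primers.
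4. Sanger-sequence directly from virion DNA, which bypasses the library.
5. Find where the signal roughly halves and an untemplated A appears. The primer binds both repeat copies, so one set of products continues into the genome while the other runs off the end, where Taq adds the A. The last base before that A is the terminus.
6. Recalculate the repeat length from the two confirmed ends.

Check every trace for both the drop and the extra A. If neither appears, walk further with another primer or list that end as unresolved. Always do both ends, because one can be accurate while the other falls short. For the same reason, don't have the script add 75 bp to everything.

In your draft table, label the lengths as likely minimums and note that either end could lie roughly 75 bp further out. Enter exact figures for each isolate once its two run-off traces have placed the ends.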